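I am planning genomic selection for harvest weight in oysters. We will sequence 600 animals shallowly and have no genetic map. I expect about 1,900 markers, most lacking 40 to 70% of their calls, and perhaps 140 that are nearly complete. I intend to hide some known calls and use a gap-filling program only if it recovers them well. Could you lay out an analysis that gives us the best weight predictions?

Choose the program by how well it lets you predict weight. In wheat, barley and maize with unordered markers, imputing from other markers gains most over marker means under heavy missingness, which is where hidden calls are recovered worst. In tropical maize, a median per-marker R² near zero can accompany roughly 30% better grain yield prediction. Your rule would discard such a gain. Oysters lie outside that cereal guidance, so check for a benefit as follows.

1. Keep every marker with up to about 70% missing. In cereals, this nearly always beats keeping a set as small as your 140.
2. Make a baseline matrix by filling each gap with its marker's mean.
3. On a copy, work from the least to the most missing marker. Fit a 100-tree random forest regression to each marker's observed calls, using the other markers as predictors, and replace its gaps with the trees' average. Leave harvest weights out, and keep the values continuous.
4. After each pass, compute sum((new − old)²)/sum(new²) between successive matrices. When it first rises, keep the previous matrix. Otherwise stop after ten passes.
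5. Allow hours to days of processor time. If that is too long, substitute expectation maximization, which is far faster and usually predicts about as well in cereals.
6. Run ridge regression on the imputed and baseline matrices with identical, repeated cross-validation folds. Correlate predicted and observed weights in the held-out animals. If you will select within stocks, calculate this within stocks.

Good weight predictions will not validate any individual oyster's filled calls, so save the masking test for occasions when you need those genotypes. For selection, adopt the imputer if its gain over means exceeds the variation between repeats, however poorly it recovers hidden calls.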